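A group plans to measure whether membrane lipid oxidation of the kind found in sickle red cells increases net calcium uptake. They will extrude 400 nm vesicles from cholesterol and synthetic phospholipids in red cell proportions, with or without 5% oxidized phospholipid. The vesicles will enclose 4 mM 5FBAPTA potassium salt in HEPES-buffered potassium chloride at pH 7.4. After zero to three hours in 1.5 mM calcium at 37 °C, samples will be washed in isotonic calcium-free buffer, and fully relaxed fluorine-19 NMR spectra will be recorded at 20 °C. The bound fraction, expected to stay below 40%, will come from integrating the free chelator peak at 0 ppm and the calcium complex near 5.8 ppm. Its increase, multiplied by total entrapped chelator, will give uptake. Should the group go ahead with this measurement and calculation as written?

Does the bound fraction really count the calcium that entered? 5FBAPTA usually reports free calcium in cells, where its buffering is a nuisance, but here I need it to capture nearly everything. With a dissociation constant of roughly 0.6 µM, free calcium at 40% occupancy is 0.6 × 0.4/0.6 = 0.4 µM, against 4 × 0.4 = 1.6 mM bound. Free calcium is negligible, and phosphatidylserine binds too weakly to compete at that level.

Could cooling to 20 °C distort the count? It shifts the affinity slightly, but capture remains essentially complete. It also slows exchange between two already well-separated peaks, and full relaxation makes their areas proportional to the amounts present.

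Would uptake stall without a red cell's anion pathways to balance the charge? Bare bilayers pass chloride and proton equivalents much more readily than calcium, and the medium supplies both chloride and buffer, so I expect compensation to keep pace. The chelator is also largely deprotonated at pH 7.4, so binding releases little acid.

Could anything else bind it, or could washing remove the calcium? This defined mixture has no protein or added competing divalent metal, and the zero-time sample accounts for initial contamination. Washing removes external calcium, while submicromolar free calcium inside drives very little efflux, and there are no pumps.

What if oxidized membranes let the chelator out? That would matter for the multiplier, but a bulky ion with four negative charges should cross far less readily than calcium, and I expect a cholesterol-rich bilayer with 5% oxidized lipid to remain intact. Any chelator that escapes during incubation is washed away, so it cannot masquerade as uptake.

Does the trap weaken as it fills? Internal free calcium stays far below the external 1.5 mM, so the inward gradient is effectively constant.

I would go ahead as written, and I am fairly confident that the calculation will give net calcium uptake.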